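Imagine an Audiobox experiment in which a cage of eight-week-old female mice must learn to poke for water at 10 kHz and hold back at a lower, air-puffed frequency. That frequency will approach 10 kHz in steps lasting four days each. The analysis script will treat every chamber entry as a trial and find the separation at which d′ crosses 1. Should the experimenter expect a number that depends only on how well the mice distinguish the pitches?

**What else will shape the number?**

The handling of momentary entries will. Mice often step in and straight out without poking, even before conditioning. The script reads this as holding back, so it will return more false alarms, a smaller d′ and a wider threshold than a script that skips those entries.

**How can the experimenter measure that difference?**

He should inspect a histogram of pre-conditioning stays before computing d′. A narrow pokeless peak at 1 s would call for a starting cutoff of 1 s. He then rescores using only longer entries, applying the rule without regard to tone or poking, and repeats with slightly shorter and longer cutoffs.

**Suppose momentary pokeless entries grow more common at 10 kHz as the task gets harder. What would follow?**

That would suggest that avoidance has spread to the safe tone, which filtering could hide while inflating d′. A surplus at the puffed frequency would instead suggest that filtering discards true hits. He should therefore track both shares against each animal's pre-conditioning value, and report d′ and thresholds under both scorings, stating how much was skipped for each tone.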